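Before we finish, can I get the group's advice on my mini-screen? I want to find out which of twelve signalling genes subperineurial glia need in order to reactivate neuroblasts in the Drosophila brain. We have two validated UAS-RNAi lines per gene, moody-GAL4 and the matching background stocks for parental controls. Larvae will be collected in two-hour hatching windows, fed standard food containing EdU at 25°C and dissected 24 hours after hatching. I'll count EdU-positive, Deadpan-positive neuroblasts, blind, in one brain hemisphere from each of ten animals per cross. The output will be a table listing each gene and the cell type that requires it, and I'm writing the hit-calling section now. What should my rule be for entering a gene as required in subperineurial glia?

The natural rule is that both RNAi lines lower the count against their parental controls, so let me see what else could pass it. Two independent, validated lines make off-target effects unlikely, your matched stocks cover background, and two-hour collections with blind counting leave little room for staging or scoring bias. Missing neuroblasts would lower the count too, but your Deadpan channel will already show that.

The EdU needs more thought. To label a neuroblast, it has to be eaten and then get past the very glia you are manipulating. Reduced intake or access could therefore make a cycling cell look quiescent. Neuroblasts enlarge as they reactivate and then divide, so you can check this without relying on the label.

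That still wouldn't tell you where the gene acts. Your table claims one kind of glia, so the evidence has to distinguish that kind from its neighbours. Even abolishing the phenotype by blocking GAL4 in all glia would leave the subtype open. The entry would rest entirely on the driver's reputation, which may come from another age or part of the nervous system.

That gives you a reason to check, without predicting the result. The missing fact comes from limited experimental evidence in young larval brains: moody-GAL4 is also active in almost half of the neuropil glia at 24 hours. A phenotype could therefore arise in either population or both.

One cross to a nuclear reporter will show whether this holds for you. Use the screen's food, temperature and timing, stain for Repo, and count labelled and unlabelled glia at the brain surface, in the cortex and around the neuropil.

Call a hit when both RNAi lines reduce labelling against both parental controls, with animals as replicates and correction for twelve genes, and neuroblast size confirms the defect. List it against all the populations your reporter substantially marks. Write subperineurial glia alone only when the phenotype survives sparing the neuropil glia, using GAL80 or a more selective driver whose pattern you have counted in the same way.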